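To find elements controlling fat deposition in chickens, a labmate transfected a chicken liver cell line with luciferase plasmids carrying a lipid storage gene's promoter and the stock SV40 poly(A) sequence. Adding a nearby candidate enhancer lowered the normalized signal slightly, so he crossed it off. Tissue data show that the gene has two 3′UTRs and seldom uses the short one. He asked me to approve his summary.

Rejection is premature. SV40 already processes nearly all transcripts, masking any help an enhancer gives to a weak cleavage site. Whether this happens in his chicken cells needs testing.

He should remake both plasmids, exchanging SV40 for roughly 100 bp spanning the gene's proximal polyadenylation site, and assay all four equimolarly. If the enhancer raises both the proximal/SV40 activity ratio and proximal output itself, improved processing is plausible, and reduced read-through would support it. He should then perturb the native element and measure isoform proportions alongside total mRNA, under resting and activating conditions.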